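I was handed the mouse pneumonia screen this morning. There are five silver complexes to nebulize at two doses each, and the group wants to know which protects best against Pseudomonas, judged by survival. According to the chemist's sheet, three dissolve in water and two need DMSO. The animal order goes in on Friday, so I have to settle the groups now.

Using 10% DMSO throughout is tempting, but it may wipe out most of a high dose's benefit and reverse the dose response. Subtracting a sham wouldn't repair that. I'll keep the three soluble complexes in water, give the other two minimal DMSO, and run a concurrent infected sham for each vehicle. Since the evidence is thin, I'll also give the soluble three in DMSO, purely as bridging arms, prioritizing the high dose. If their survival gain over the matching sham changes with vehicle, I'll rank only within each vehicle.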